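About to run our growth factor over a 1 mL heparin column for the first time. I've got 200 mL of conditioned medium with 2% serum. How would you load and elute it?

I'd load the medium directly and use a salt gradient for the first run. That much serum should be fine, since most of its protein flows through.

1. Spin the medium, pass it through a low-binding 0.45 µm filter, and add HEPES to 20 mM, pH 7.4. Save a sample.
2. Equilibrate with 10 mL of 20 mM HEPES, 150 mM NaCl, pH 7.4.
3. Load at 0.5 to 1 mL/min, preferably cold, which takes about three to seven hours. Keep the flow-through.
4. Wash with 15 to 20 mL of the same buffer, or until absorbance levels off.
5. Elute with a 20 mL gradient from 0.15 to 2 M NaCl, collecting 0.5 to 1 mL fractions in low-binding tubes. Without a gradient system, use 4 mL steps of 0.3, 0.5, 0.8, 1.2 and 2 M.
6. Re-equilibrate and store the column in 20% ethanol.

Locate your factor by ELISA or western blot, since the absorbance peaks will mostly be serum proteins. For orientation, VEGF165 elutes at roughly 0.6 to 0.9 M and FGF2 near 1.5 M. If yours is in the flow-through, dilute that with two volumes of salt-free buffer and reload on a column equilibrated at 50 mM NaCl.

Desalt before cell assays, adding 0.1% BSA first if purity isn't critical, because dilute growth factors stick to plastic.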